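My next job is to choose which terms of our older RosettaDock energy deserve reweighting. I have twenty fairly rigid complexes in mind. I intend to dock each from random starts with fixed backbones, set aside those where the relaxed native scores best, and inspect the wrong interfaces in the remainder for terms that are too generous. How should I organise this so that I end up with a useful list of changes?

My list depends on which targets I set aside, and that is the weak step. Random starts can leave deeper false funnels almost unsampled. With the native placed in its own funnel for free, I could dismiss the very targets that reveal the energy's faults.

Before setting any aside, I'll search it with ReplicaDock, keeping the protocol intact. If computing time is short, I'll take the top 36,000 of 54,000 ZDOCK poses and accept finding slightly fewer funnels. The competitors will get the same refinement as 1,000 copies of the unbound monomers aligned to the known complex.

On plots of interface energy against interface RMSD, I'll pick out populated funnels beneath the native. Only those that stay clearly deeper with bound backbones and equal refinement effort will count as scoring failures, since I don't want to fit weights to a handicap I introduced.

Apparent successes will stay provisional, as either search can miss basins. I'll build my list from the energy terms that favour the confirmed false funnels, including those that random starts already found.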